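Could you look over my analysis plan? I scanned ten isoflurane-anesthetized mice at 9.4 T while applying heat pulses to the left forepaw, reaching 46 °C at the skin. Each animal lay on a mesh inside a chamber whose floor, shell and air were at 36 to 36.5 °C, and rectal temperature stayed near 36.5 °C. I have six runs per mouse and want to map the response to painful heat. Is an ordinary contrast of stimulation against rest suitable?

Go ahead with the contrast of stimulation against rest. Correct for motion, register the images to an atlas, and model the pulses with a hemodynamic response suited to mice. Combine the six runs within each animal, then test the ten animal-level estimates with correction for multiple comparisons.

The thermal question for this contrast is whether rest is really free of painful heat. It may not be when a heated floor alone supports an anesthetized mouse in cooler air. The whole heat deficit must then pass through a small patch of belly, which can reach the mid-40s °C despite a normal rectal reading. That arrangement calls for measuring the contact temperature over the pipes and warming the enclosure.

Your mice lay on mesh, with the air and surrounding surfaces already at about core temperature. They lost little heat, and no patch of skin had to run hot to replace it. You can treat rest as a thermally innocuous baseline. Report the chamber, rectal and stimulus temperatures in your methods, and analyze the runs as planned.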